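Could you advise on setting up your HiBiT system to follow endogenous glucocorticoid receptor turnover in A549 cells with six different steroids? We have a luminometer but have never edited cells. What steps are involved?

Knock HiBiT into NR3C1 with CRISPR. It needs no cloning, and an edited pool usually suffices.

1. Order Cas9, two guides near the start codon and single-stranded HiBiT donors with roughly 50 base arms. N-terminal tagging spares the ligand-binding domain but misses shorter translational isoforms.
2. Electroporate Cas9, guide and donor, then expand for a week.
3. Compare with unedited cells using the Nano-Glo HiBiT Lytic Detection System, and confirm by junction sequencing and blotting. Isolate clones if signal is weak.
4. Seed 10,000 cells per well in white 96-well plates with charcoal-stripped serum.
5. Treat with 0.1 nM to 1 µM steroid for 2 to 48 hours, including dexamethasone as a positive control. Normalise to vehicle and viability.

Add a cycloheximide chase to distinguish degradation from reduced synthesis.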